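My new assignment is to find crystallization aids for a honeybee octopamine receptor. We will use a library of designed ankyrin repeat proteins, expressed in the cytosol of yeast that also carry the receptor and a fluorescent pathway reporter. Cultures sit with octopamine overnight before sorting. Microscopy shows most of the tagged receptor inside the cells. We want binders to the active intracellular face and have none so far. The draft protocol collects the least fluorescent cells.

Most of this receptor is stuck inside, so a stabilizer has room to increase surface delivery. With nanobodies, that effect apparently can outweigh G protein competition, lifting agonist responses twofold to more than tenfold while leaving baseline alone. Other pairs inhibit, and I cannot assume ankyrin proteins behave alike. A dim-only gate is therefore a gamble. I will save both tails separately with octopamine, then re-sort the bright pool without it for baseline cells. After retransformation, I will compare surface receptor against an irrelevant-binder control and check for an agonist-affinity shift.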